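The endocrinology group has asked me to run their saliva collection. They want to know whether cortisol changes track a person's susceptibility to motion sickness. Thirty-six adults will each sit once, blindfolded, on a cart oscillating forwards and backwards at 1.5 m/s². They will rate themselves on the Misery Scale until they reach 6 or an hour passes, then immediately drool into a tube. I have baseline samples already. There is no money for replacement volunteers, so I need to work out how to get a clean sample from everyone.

I should stop the cart at the first rating of 4 or higher, before nausea begins. Vomit would spoil the saliva, and by 6 a person may be only seconds from being sick. The scale tells me the order of symptoms but nothing about how long each lasts. Stopping at 5 would give more data, but avoidance comes first here. Both are untested precautions.

I'll ask volunteers to speak the moment anything changes, since even half-minute checks could miss the whole escalation.

If the group insists on 6, they need to see the cost. Almost all volunteers would reach it at this acceleration. Taking 6–25% as a working range for one exposure, 36 × risk comes to about two to nine people retching or vomiting. I would write the consent sheet and order cleaning supplies for nine.

Someone will want another few minutes from a volunteer who seems stable. I'll refuse, because a plateau can end abruptly. A fast-and-slow accumulation model offers no protection, as flattening out is built into it. I'll fit each record with MISC = a·t^b, where t is exposure time. A b above 1 marks the accelerating responses that such models predict worst, but I won't read lower values as safe.

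Can shorter rides still measure susceptibility? Probably. Where ratings rise steadily, I'll use the last rating divided by minutes ridden. Model fits through a rating of 3 also appear useful, whereas fits through 2 do not. Whether cortisol responds that early is something to check.

So I need a pilot, especially as the risk figures have a narrow basis in young, susceptible, mostly male riders. I'll keep the record running through saliva collection, count episodes per volunteer and per ride, and stop earlier still if necessary. By the 3/n rule, even fifteen uneventful volunteers would leave room for a risk of about 20%.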